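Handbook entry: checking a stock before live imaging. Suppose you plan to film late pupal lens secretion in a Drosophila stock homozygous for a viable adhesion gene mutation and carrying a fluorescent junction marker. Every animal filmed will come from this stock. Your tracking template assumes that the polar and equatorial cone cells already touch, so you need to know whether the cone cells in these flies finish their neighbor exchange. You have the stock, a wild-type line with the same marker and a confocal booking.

Score the homozygous stock directly.

A whole-animal mutant can mislead when it is used to argue that an adhesion protein has no role. In the pupal retina, flies wholly mutant for Roughest appear to complete the cone cell exchange, although removing it from particular cells of a cluster disrupts that exchange. An argument about the protein's role therefore calls for marked clones, scored by which cells are mutant. Here, however, every animal to be filmed is homozygous, and the question concerns that exact genotype. Borders between mutant and wild-type cells will never occur in your movies.

1. Collect white prepupae from the mutant stock and the marked wild-type line. This brief stage gives both a common starting time.
2. Age them together under the conditions planned for filming. Temperature changes the pace of development, so the check must match the real experiment.
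3. Image both at the age when your movies will begin. That is when the template needs the contact to exist, and the wild-type line confirms that the exchange is normally over by then.
4. Take stacks through the apical junctions in the retinal region you intend to film. A single tilted plane can miss a short contact.
5. Score each cluster as having a polar-equatorial contact, an anterior-posterior contact or a four-way meeting point. Only the first counts as finished. List unreadable clusters separately so that poor images are not mistaken for failures.
6. Calculate the finished fraction for each of several animals per line. Clusters in one eye share an age and a history, so one retina cannot speak for the stock.
7. Enter the result in the stock record with the genotype, age and temperature, so the next user knows what was checked.

If the homozygotes have finished the exchange by your starting age, keep the template and begin filming.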